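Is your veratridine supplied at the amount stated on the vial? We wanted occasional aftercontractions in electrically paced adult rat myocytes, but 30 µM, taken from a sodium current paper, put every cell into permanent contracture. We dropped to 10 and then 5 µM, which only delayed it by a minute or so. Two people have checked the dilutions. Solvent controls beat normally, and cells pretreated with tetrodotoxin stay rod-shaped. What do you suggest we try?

I can't verify the contents of your vial, but your results fit correctly supplied veratridine at too high a dose. Even 5 µM may be a hundredfold too much. Protection by tetrodotoxin and normal solvent controls point to sodium entry followed by calcium overload. Voltage-clamped cells tolerate much more because the pipette controls voltage and intracellular sodium and usually buffers calcium. In intact, paced cells, a few persistently open channels add sodium with every beat, and sodium/calcium exchange then favors calcium loading.

I'd start near 20 nM, which can trigger extra calcium transients within minutes in mouse myocytes paced at 1 Hz. Rat cells may differ, so step through 40, 80 and 160 nM or beyond if they stay regular, using a fresh coverslip for each because washout is slow. Pace at 1 Hz in 1 mM calcium, record a baseline, and watch for five to ten minutes, counting unpaced beats. Choose the lowest concentration that gives aftercontractions while cells still relax fully. The effect builds with time, so score a fixed window, and rinse the chamber and tubing thoroughly to remove carryover from the high doses.

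If cells jump straight from normal beating to contracture, lower the dose, slow the pacing or shorten the exposure. If the window remains too narrow, try ATX-II, starting around 1 to 10 nM.

Should even a few nanomolar veratridine cause rapid contracture, compare a fresh vial and ask the supplier for that lot's fill amount and certificate of analysis.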